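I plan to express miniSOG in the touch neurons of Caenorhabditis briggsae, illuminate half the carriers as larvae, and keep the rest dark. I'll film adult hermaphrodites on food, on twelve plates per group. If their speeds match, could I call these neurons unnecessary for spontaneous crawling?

Both groups contain the tool, so nothing shows what normal looks like. When a reference already does part of the treatment's work, the measured difference shrinks. An antiviral coating can look useless beside bare steel, because prolonged wet contact with steel itself depletes recoverable virus.

Your dark siblings could be the steel, leading you to dismiss neurons that matter. In C. elegans, touch-neuron miniSOG can impair crawling without light. The cause is unknown and labs disagree, so in your species this is only a suspicion.

Test it by filming dark carriers beside background-matched noncarriers, using undisturbed hermaphrodites on food. Include illuminated noncarriers, and a touch-insensitive mutant if available, to establish that your assay reveals slowing. If dark carriers already lag, leave the null uninterpreted and try an independent or lower-expression line.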